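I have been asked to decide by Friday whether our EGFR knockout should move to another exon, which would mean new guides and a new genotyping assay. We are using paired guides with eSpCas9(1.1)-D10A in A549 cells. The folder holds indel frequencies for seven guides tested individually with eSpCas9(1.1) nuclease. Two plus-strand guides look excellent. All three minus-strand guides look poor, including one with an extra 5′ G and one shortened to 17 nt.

Keep the exon until the existing guides have been tested as nickase pairs. That will be my answer, because poor nuclease guides, long and short spacers included, can perform well with D10A beside a good partner. Perhaps their trouble lies in RuvC cutting, which D10A does not need, or perhaps the partner compensates. Moving now could discard a working pair.

I will set up every opposite-strand, PAM-out combination within about 100 bp, using our nickase in three independent transfections. I need non-targeting and lone-guide controls, all at equal total DNA. For each well, I will subtract background from the EGFR-negative fraction around day 10 and divide by the transfected fraction from around day 3. Then I will repeat the leaders and sequence across their nicks.

I cannot promise success, since the evidence covers few targets, and I should check whether that extra G matches the genome, as a mismatch makes rescue less certain. It gets tested either way. If everything is weak, I will try ordinary or Sniper D10A before recommending another exon.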